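When does "no response" describe the test more than the specimen? The drug Yoda1 normally opens PIEZO1, a channel that senses force. Certain mutants seem deaf to it in undisturbed cells, but pull on the membrane and the drug keeps their currents flowing, much as it does for the normal channel.

An antifungal aimed at fatty acid synthesis can also seem powerless against Cryptococcus, until the plates are given as much carbon dioxide as living tissue holds. Membrane changes may be responsible. Both negatives come from sparing the specimen a stress.

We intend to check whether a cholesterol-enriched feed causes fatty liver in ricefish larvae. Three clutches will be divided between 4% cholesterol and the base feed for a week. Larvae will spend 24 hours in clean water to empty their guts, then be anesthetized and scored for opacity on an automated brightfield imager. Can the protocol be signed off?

These specimens are also largely spared, so a response that depends on stress could pass unseen. The feed takes the place of the drugs, and drawing on body reserves takes that of stretch or carbon dioxide. A pause that empties the gut may be too short to darken the liver, making the feed seem milder than it is.

In zebrafish larvae, 24 hours of fasting finds few more opaque livers than none, while 48 hours finds almost all responders. Ricefish may differ, so make approval depend on this check.

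1. Extend the food-free period to 48 hours for both diets.
2. Follow some larvae individually, imaging at the start and after each day.
3. Verify that base-feed livers remain clear, since starvation alone can cause fat accumulation.
4. If separation is best on the second day, write 48 hours into the protocol.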